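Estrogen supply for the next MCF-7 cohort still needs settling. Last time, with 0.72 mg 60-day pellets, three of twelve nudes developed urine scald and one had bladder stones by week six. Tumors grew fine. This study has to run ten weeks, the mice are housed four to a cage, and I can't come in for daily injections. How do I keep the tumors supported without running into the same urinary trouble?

I would switch to a 0.36 mg 90-day estradiol pellet. Urine retention, scald and stones are dose-related, and this cuts nominal release from 12 to 4 µg a day. It also covers all ten weeks, which a 60-day pellet would not. MCF-7 generally grows at this dose, though possibly more slowly, and urinary trouble should become less frequent but may not disappear.

Implant the pellet between the shoulder blades three to seven days before injecting about five million cells in 50% Matrigel into the mammary fat pad. If your ten weeks start at randomization, count the establishment time too, because you could overrun 90 days. Sublines differ in their estrogen needs, so pilot four or five mice if time allows, or add a few spares for failed takes.

The best alternative is estradiol in the drinking water, commonly 8 µg/mL, diluted from an ethanol stock. Use light-protected bottles and change them twice a week. It works with four to a cage and can be reduced or stopped as soon as signs appear, although individual intake varies. I would choose it if the lower pellet still causes trouble or the study will outlast it, but not if your treatment affects drinking. Silastic capsules are another inexpensive, sustained option if someone nearby already has a validated recipe.

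Whichever you use, get it onto the protocol, and check weight, perineal skin and bladder size two or three times a week from week three. Ask the care staff to flag wet fur-free skin around the vent on their daily rounds, and keep the bedding soft and dry. A persistently enlarged bladder warrants a call to the vet before scald develops, and a mouse that cannot urinate needs immediate attention.

If tumors stall, check estrogen exposure before raising the dose. A vaginal smear dominated by cornified cells on repeated checks is a quick sign that the supply is still working.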